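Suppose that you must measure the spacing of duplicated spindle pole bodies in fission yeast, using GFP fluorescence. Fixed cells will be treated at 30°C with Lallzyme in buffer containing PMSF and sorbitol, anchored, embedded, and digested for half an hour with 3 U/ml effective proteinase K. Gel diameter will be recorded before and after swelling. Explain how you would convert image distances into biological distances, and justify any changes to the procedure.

Model answer: Dividing by the gel's expansion factor assumes that the specimen stretches with it. This plan entrusts that to a marginal digestion while suppressing a secondary activity in an earlier reagent. An impurity can be a working ingredient, and its loss matters most when nothing downstream is in excess.

The impurity here is Lallzyme's weak protease, and the marginal step is proteinase K. With PMSF in the wall digest, cells expand irregularly, partially or not at all. If a cell enlarged 2.5-fold inside a gel that enlarged fivefold, its poles would be reported at half their true spacing. Nor would a single correction factor rescue distorted cells.

The conversion therefore depends on changing the preparation. Lallzyme's protease should remain uninhibited, because it probably performs part of the homogenization when proteinase K is this low. I would omit PMSF and preserve the GFP by two other means: withholding detergent before wall digestion, which may limit access to the tag, and polymerizing with 0.05% fresh glutathione as a radical scavenger. I would then compare cell width and nuclear diameter with those of unexpanded cells, confirm that both had grown about fivefold, and divide the pole spacings by that cellular factor.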